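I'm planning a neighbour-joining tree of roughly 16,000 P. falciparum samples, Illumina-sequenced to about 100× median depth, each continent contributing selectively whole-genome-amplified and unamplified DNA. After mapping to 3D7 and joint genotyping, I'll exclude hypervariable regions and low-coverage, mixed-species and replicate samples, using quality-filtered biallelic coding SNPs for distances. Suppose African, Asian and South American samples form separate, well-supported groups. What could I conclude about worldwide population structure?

The natural reading is that P. falciparum is strongly structured by continent, with parasites more closely related within Africa, Asia or South America than between them.

Selective whole-genome amplification could in principle disturb that picture. It gives uneven coverage and can drop minority alleles in mixed infections, so amplified samples might share missing or miscalled genotypes. To create three continental groups, however, preparation method would have to track geography, or its errors would have to rival the real differences between continents.

Neither is likely here. Every continent contributes both kinds of DNA, so a dominant amplification effect would pull amplified samples together across continents, which is not the tree you describe. At about 100× median depth, with poorly covered samples and hypervariable regions removed, calls at filtered coding SNPs should also agree closely between methods. Remaining errors might alter terminal branch lengths or the placement of close neighbours, but they are too slight to outweigh allele-frequency differences at thousands of sites.

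The geographic reading holds. You could conclude that the sampled parasites form genetically differentiated African, Asian and South American populations, consistent with restricted gene flow between continents and long periods of separate drift and selection. Because the parasite recombines, the branches summarize genome-wide similarity, and what they show is clear continental population structure.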